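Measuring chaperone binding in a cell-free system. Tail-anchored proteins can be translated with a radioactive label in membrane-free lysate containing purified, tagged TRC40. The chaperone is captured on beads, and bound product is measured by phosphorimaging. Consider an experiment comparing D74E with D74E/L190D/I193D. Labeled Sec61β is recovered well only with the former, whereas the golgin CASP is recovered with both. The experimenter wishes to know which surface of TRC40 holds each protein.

A charged substitution can give a binding site new preferences. Sec61β needs the normal groove despite having backup targeting routes. CASP, however, carries a central transmembrane histidine, a feature associated with retention by the aspartate mutant. Its persistence therefore cannot establish binding elsewhere.

Repeat the capture with D74E/L190K/I193K, divide bound radioactivity by recovered TRC40, and compare with D74E. Loss with lysines alone suggests charge-sensitive groove binding. Retention with both charges, which is how CASP behaves in cells, suggests another mode, possibly chaperoning. The electrostatic explanation is unproven, and mutating the histidine tests it.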